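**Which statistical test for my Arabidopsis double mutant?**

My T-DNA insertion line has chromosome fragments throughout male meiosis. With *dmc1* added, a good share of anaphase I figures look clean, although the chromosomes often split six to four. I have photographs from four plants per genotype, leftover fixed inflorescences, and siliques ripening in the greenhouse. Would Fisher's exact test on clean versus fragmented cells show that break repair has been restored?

**Best answer**

Go back to the fixed inflorescences and score anaphase II to early telophase II before testing anything. At anaphase I, sisters are still attached at their centromeres, and a damaged chromosome can travel as one piece. A small P value would show only that the first division looks better. Cohesion is the likely explanation for this masking, though direct evidence is lacking, so compare the two divisions yourself.

Aim for 50 or more late cells each from wild type, the insertion line, *dmc1* and the double. Metaphase II does not qualify. Your six-to-four splits are ordinary univalent behaviour and should not count as damage.

Work out fragmented cells over total cells per plant and stage, and treat plants as your replicates. Also log how many fragments and bridges each cell has. If damage climbs between divisions more than in *dmc1*, the clean figures were probably misleading.

You can claim restoration when late damage is about as rare as in *dmc1* and you have shown break formation. Seeds per silique should then approach *dmc1* numbers too.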